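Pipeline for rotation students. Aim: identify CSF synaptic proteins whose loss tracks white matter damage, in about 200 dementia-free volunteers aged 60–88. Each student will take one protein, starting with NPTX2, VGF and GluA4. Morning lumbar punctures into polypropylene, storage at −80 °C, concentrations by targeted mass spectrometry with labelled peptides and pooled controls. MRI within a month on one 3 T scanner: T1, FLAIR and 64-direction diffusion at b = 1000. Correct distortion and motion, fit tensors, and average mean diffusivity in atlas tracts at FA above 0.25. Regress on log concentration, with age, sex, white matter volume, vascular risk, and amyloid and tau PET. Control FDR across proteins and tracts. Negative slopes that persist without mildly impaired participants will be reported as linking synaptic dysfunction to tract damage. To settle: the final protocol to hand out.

Between a synapse and a lumbar sample, each protein is released, mixed into CSF, carried along and cleared. Its concentration therefore reflects fluid volume and turnover as well as synaptic supply. Morning collection, polypropylene and freezing limit timing effects and handling losses, while labelled peptides and pooled controls cover much of the assay variation. I see little risk there, but none of these corrects for differences in dilution between people.

That matters because many brain-derived proteins rise and fall together in CSF, and tend to be lower in people with large ventricles. Ventricular size varies widely at these ages, even without dementia. Age and white matter volume capture only part of that variation, and PET does not measure it.

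Now I follow the water behind the diffusion signal. Free CSF diffuses roughly four times faster than water in white matter, so a small admixture raises mean diffusivity. Enlarged ventricles worsen atlas alignment and contamination in the fornix, corpus callosum and other bordering tracts. The FA threshold removes nearly pure fluid, but mixed voxels in strongly aligned tracts can easily pass it. A single shell at b = 1000 also cannot reliably separate free water from tissue.

Larger fluid spaces could thus lower concentration and raise diffusivity together, producing the expected negative slope without synaptic dysfunction. Excluding mildly impaired participants would leave this intact, and FDR control cannot remove a systematic bias. Several students could obtain apparently confirmatory results from one shared artefact.

I am fairly sure this risk is serious, though I cannot predict its size, so I would hand out the protocol with two changes. First, adjust every model for ventricular volume relative to intracranial volume and for a prespecified panel of non-synaptic, brain-derived reference proteins. Second, use each participant's T1 segmentation to exclude tract voxels within about two diffusion voxels of CSF. Slopes surviving both would support a synaptic association, whereas those that vanish may reflect fluid effects or shared atrophy.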